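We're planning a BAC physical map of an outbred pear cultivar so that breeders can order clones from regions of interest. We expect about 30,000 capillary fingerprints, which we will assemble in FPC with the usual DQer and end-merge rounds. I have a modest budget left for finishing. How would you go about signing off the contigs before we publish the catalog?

Your pear's heterozygosity stands out. In heterozygous grapevine, chimeras can form before end-merging, remain Q-rich after DQing and survive 1e-60, escaping both merge audits and stricter rebuilds. Treat that as a risk to check in pear.

Spend the budget on mapped markers or end sequences. Since labs' findings conflict, test whether contigs with at least 20% Q clones are more often chimeric than low-Q ones of equivalent size and anchor count. If clearly so, try inspecting them first. Otherwise, screen broadly. Split only where two chromosomes each have at least two anchored clones.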